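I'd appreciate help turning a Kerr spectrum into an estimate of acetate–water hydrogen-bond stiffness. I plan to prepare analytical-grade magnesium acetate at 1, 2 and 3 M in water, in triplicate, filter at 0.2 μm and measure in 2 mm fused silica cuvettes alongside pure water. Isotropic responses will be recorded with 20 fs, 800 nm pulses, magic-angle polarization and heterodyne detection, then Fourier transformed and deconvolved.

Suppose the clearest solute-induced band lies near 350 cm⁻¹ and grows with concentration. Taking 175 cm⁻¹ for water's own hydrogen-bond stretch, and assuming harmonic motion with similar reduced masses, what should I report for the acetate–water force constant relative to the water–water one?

For harmonic oscillators of equal reduced mass, the force constant scales with frequency squared, giving (350/175)² = 4. That calculation applies only if both bands are hydrogen-bond stretches.

Assigning a solute-induced isotropic band to anion–water motion works for salts such as potassium halides, whose weakly hydrated cations contribute little. Magnesium acetate lacks that property. Mg²⁺ holds six waters tightly, and their symmetric Mg–O stretch lies near 355–360 cm⁻¹. This mode is strongly polarized, so isotropic detection selects it, and it grows with salt concentration. Acetate coordination can modify it somewhat, while a pure-water reference cannot remove it.

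The magnesium mode therefore matches the position, polarization and concentration dependence, and could account for essentially the whole band. An acetate–water stretch is expected nearer 200 cm⁻¹, as a rough estimate, and fourfold stiffening would be implausible for this hydrogen bond.

No acetate–water force constant should be reported from this feature. It should be assigned as most likely the Mg–O stretch of hydrated magnesium. Magnesium chloride at matched magnesium concentration should retain the band, whereas potassium acetate at matched acetate concentration should lack it. Any acetate–water band identified in the potassium salt can then supply an approximate ratio through (ν/175)².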